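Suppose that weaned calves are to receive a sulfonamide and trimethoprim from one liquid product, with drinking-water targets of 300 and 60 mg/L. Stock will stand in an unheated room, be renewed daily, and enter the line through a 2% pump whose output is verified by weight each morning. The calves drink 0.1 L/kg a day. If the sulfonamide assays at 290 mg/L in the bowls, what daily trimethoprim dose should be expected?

A miscalibrated pump is most people's first thought, but the morning weighing covers that. Less obvious is that the question asks for one solute's concentration from another's, downstream of a concentrated holding stage. A pump meters liquid, whatever that liquid happens to contain. If one solute settles or lodges along the route, the other can still arrive exactly as intended.

Simple proportion gives 58 mg/L of trimethoprim, or 5.8 mg/kg a day. Yet the stock must hold 60 divided by 0.02, which is 3,000 mg/L. In lamb housing, a stock of only 2,000 mg/L can deliver about 5% of the trimethoprim target while sulfadimethoxine is near its own. The cause is probably precipitation, and neither an organic diluent nor a uniform appearance rules it out. That evidence is narrow and supplies no correction factor for calves, but it is reason to suspect that 5.8 mg/kg is much too high.

The dose therefore cannot be determined from the information given. Each ingredient requires its own assay at the bowls. Sample several bowls and the stock before each renewal and about 1, 4, 8 and 12 hours afterwards, and express each result as a fraction of target. Two low early values suggest filling lines, while one persistently low value indicates selective loss. To obtain the daily dose, multiply measured trimethoprim in the bowls by intake per kilogram for each interval, and add the products.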